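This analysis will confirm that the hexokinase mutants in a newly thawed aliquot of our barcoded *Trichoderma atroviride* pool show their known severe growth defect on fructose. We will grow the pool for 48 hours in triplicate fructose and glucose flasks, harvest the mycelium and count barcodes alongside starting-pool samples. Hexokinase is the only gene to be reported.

Culture format would matter if we were ranking genes across the library. In this fungus, fitness against the starting pool correlates at only about 0.1 between liquid replicates, versus about 0.6 for new conidia from agar. A discovery screen would therefore begin by piloting both formats with fructose-versus-glucose scores.

Our sole target, however, is a strong defect in a known sugar-utilization gene, and such defects score similarly either way. We will keep the flasks and confirm the defect if log2 fitness is below −1.5 and t is below −3 against both the starting pool and glucose.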